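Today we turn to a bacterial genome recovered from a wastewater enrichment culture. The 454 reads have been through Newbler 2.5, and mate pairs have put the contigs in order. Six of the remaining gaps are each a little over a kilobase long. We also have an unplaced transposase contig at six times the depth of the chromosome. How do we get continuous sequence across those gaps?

Align that contig locally to each flank, and accept correctly oriented, high-identity overlaps even when its tip disagrees. Why tolerate that? The contig was built from six loci, and its end may run into the neighbouring sequence of just one. Insist on agreement to the last base, and you could lose the other five bridges. Paste the contigs together, and you duplicate the overlaps while importing DNA from elsewhere. So cut off the disagreeing repeat tip, keep the unique flank's bases, and merge with each overlap counted once.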